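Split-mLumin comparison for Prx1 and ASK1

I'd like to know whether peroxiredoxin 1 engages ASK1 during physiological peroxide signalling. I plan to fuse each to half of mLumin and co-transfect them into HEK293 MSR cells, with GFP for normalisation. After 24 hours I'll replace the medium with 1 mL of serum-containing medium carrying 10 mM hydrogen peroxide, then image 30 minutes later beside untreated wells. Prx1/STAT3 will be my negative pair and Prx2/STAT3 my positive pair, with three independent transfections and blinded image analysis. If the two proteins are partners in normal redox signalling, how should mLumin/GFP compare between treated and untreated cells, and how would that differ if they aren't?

The first comparison is between oxidant and sensor. One millilitre of 10 mM peroxide contains 10 µmol, whereas a few hundred thousand cells hold very roughly 0.01 to 0.1 nmol of Prx1, an excess of at least 100,000-fold. Serum and any pyruvate will consume some, but millimolar peroxide is likely to persist through much of the incubation. Physiological signalling involves intracellular levels in roughly the nanomolar range.

Prx1 forms its sulfenic acid almost instantly. This then either resolves to a disulfide, at roughly 10 per second, or is hyperoxidised, at roughly 10³ M⁻¹ s⁻¹. Once reducing capacity is overwhelmed and internal peroxide approaches 1 mM, about a tenth is inactivated per cycle. Within minutes, most Prx1 should be hyperoxidised or stranded as disulfide, and sulfiredoxin repair takes hours. A real relay could therefore shut down. Meanwhile, direct oxidation of ASK1, loss of its bound thioredoxin and assembly of Prx1 into chaperone complexes could create contacts absent from normal signalling. At this dose, these are likely to be major effects.

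The reporter adds a timing problem. Split fluorescent proteins assemble essentially irreversibly and typically mature over tens of minutes to hours. Thirty minutes of new signal must therefore compete with 24 hours of accumulated background. The STAT3 pairs may demonstrate some specificity, but cannot make the dose physiological.

Partners would ordinarily be expected to give a higher treated ratio and non-partners an unchanged one, but that distinction will not hold here. Either could give little change or a stress-driven rise. A better test would use roughly 10 to 25 µM peroxide or gradual enzymatic generation, with a blot confirming little hyperoxidation, a longer imaging time course and a Prx1 C52S control. Alkylating cells within minutes and detecting a Prx1–ASK1 mixed disulfide would test the relay more directly.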